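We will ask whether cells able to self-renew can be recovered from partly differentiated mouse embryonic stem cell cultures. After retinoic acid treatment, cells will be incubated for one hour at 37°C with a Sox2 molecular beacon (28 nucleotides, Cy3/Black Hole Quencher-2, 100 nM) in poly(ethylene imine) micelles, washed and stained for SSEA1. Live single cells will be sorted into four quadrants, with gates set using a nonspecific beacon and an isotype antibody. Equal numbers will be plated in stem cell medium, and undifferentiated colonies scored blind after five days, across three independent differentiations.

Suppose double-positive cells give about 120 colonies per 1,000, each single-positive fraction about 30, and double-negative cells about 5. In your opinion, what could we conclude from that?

If this experiment were to mislead despite clean controls, one place to look would be the beacon's binding to its target. A nonspecific beacon cannot reveal antisense effects, and lowering Sox2 could disturb the very property being tested. However, a single one-hour exposure is brief, the transcript is continually replaced, and existing Sox2 protein buffers a short interruption. Any lasting knockdown would also tend to reduce colonies from Sox2-positive cells. It could make the yield an underestimate, but could hardly create a 24-fold advantage over double-negative cells.

A second possibility is that brightness partly reports micelle uptake or probe breakdown, which may vary with differentiation. The nonspecific beacon shares the carrier and chemistry, so it should reveal a large effect of that kind. A smaller one would blur the gates without undoing the colony result, which is an independent functional measurement.

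Finally, an undifferentiated appearance at five days is only a short-term measure of self-renewal. Stem cell medium might also allow some cells at an early stage of differentiation to revert. This limits claims about their history and potency, but does not explain away the differences between fractions plated under identical conditions.

The reasonable conclusion is that cells able to form undifferentiated colonies can be recovered alive after retinoic acid treatment, and that they are concentrated in the double-positive fraction. Its colony-forming efficiency is about 12%, against 3% for either single-positive fraction and 0.5% for double-negative cells. Each marker therefore adds information, with a fourfold gain from having both rather than one alone. The 12% is not a purity estimate, because sorting and sparse plating prevent many competent cells from growing. Serial replating and differentiation into the three germ layers would extend the finding to sustained self-renewal and pluripotency.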